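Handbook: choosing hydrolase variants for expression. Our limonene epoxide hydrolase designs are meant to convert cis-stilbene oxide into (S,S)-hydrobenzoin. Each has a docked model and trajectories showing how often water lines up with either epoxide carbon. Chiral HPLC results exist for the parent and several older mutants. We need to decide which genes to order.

1. Reject nothing on near-attack conformation counts, which can be no better than chance with phenyls on the reacting carbons. The deciding clashes and ring alignment apparently emerge only at the transition state, which classical dynamics never reaches.
2. Cut a 300–350 atom cluster containing substrate, water, catalytic residues and pocket lining, because those side chains create the selectivity. Protonate according to the mechanism, cap with hydrogens and fix selected boundary atoms.
3. Optimize the reactant complex and both competing transition states with B3LYP-D3(BJ)/6-31G(d,p). Try several substrate orientations, since docking may miss the best.
4. Add zero-point and SMD (dielectric 4) corrections from that level to 6-311+G(2d,2p) single points, to account for vibration and surroundings.
5. Rank by ΔΔE = E(unwanted) − E(wanted), because ee ≈ tanh(ΔΔE/2RT). Check the barrier too, since selective variants can be slow.
6. Before ordering, require correct predictions for the parent and known mutants of both preferences, because support for this method is limited and retrospective. Treat gaps within your errors, usually several kJ/mol, as ties.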